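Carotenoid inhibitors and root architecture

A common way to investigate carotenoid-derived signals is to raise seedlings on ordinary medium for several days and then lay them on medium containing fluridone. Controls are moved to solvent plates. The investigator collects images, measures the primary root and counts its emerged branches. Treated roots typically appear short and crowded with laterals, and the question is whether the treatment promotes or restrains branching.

Such roots arise from two periods of growth with opposite responses. Tissue present at transfer produces extra laterals, apparently because root auxin rises during the first day. Tissue formed afterwards produces far fewer, and elongation slows further after roughly two and a half days.

The crowding is consequently more than an effect of shortness, although the usual checks can suggest otherwise. Total counts let gain and loss cancel, while counts confined to new growth omit the gain.

To resolve the two, mark the tip's position at transfer and take daily images. After three to four days, record lateral number and root length on either side of the mark, and compare each segment with the equivalent control segment. A larger number on the upper segment demonstrates induction independently of length. If an overall density is wanted, express laterals per unit distance between the root–shoot junction and the youngest emerged lateral.

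These timings rest on one set of Arabidopsis plate conditions and should be verified locally. The division does not apply to seedlings germinated on the inhibitor.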